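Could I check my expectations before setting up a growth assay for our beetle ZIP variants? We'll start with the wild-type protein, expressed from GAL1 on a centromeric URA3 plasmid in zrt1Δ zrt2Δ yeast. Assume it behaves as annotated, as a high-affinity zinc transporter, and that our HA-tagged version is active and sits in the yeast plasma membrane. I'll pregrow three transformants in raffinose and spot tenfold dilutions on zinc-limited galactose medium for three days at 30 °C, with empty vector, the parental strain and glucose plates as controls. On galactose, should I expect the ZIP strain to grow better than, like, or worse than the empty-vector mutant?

Your forecast depends first on how much growth the empty-vector mutant can manage. Without Zrt1 and Zrt2, yeast still acquires some zinc through less specific routes such as Fet4, but these work poorly when free zinc is scarce. Vacuolar stores accumulated in raffinose may support a few divisions and give a haze in the densest spots. Both strains carry that reserve, however, and it should run out well before single cells form good colonies at the higher dilutions.

The promoter deserves a thought, because Gal4 itself needs zinc to bind DNA, and you are asking it to work in zinc-starved cells. Your cells arrive with their stores, though, and raffinose leaves GAL1 free of glucose repression, so induction should precede serious depletion. Once the transporter is made, its uptake helps sustain its own expression. Growth on galactose is slower than on glucose, but three days is normally enough, and the parental strain will show what the medium can support.

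Could strong expression make the ZIP strain worse instead? A foreign membrane protein can burden the secretory pathway, and unregulated uptake can be harmful when zinc is plentiful. Here, zinc overload is unlikely, and a modest expression cost should be outweighed by relief of the deficiency that limits growth. An insect transporter might also dislike yeast membranes or acidic medium, but you have stipulated an active, high-affinity protein at the plasma membrane, which is exactly the function this mutant lacks.

You should expect the ZIP strain to grow better than the empty-vector mutant on zinc-limited galactose, most visibly in the more dilute spots, although it need not match the parent. On the corresponding glucose plates, the two plasmid-bearing mutants should look alike because GAL1 is repressed. Given your assumptions, I think that direction is very likely, with the size of the rescue less predictable. Go ahead and spot your three transformants.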